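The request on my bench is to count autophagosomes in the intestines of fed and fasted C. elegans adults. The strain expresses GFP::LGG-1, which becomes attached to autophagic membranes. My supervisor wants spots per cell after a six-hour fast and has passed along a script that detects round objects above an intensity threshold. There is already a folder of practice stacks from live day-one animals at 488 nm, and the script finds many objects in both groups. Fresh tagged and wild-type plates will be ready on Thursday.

A quick run of that script would count autofluorescent gut granules as autophagosomes, and any effect of fasting on the granules would look like altered autophagy. Raising the threshold would discard dim, real spots as well.

I should remove the interference before counting. A short treatment with 95°C water nearly abolishes the granules' fluorescence, and reporters anchored in autophagic membranes generally stay bright and in place. On Thursday I'll wash the adults in S medium, leaving out levamisole, and add roughly 1 ml of the hot water to the pellet before cooling it quickly. A pilot spanning a few seconds to a minute will give me the shortest effective exposure.

Support for the method is still slight, so I'll image living and heated siblings that day without changing settings. For wild-type intestines under each diet, (fixed − background)/(live − background) should fall far below one. In tagged animals, spots away from granules should look equally bright and similarly arranged. Heat preserves soluble reporters poorly, so I won't interpret diffuse GFP or a spot-to-cytoplasm ratio in fixed worms.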